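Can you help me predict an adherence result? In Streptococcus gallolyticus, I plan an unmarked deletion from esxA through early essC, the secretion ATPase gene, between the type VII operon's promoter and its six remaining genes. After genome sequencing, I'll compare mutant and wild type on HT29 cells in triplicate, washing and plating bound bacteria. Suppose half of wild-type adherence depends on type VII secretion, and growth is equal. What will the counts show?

The mutant should give about half as many adherent colony-forming units as the wild type from the same inoculum. If 10% of wild-type bacteria bind, for example, expect about 5% of the mutant to bind.

Removing esxA and the start of essC eliminates a core substrate and disables the ATPase that drives export. The secretion-dependent half of adherence will be lost, while the half supplied by other adhesins remains. Equal growth means that differences in multiplication will not skew the counts, and sequencing will check for unintended mutations.

Could the deletion also reduce expression of the six downstream genes? An unmarked deletion leaves the promoter in place and adds no cassette or terminator, so a strong effect is unlikely. Even if their expression fell, they belong to the same secretion operon, whose system is already disabled without EssC. They would need a separate, secretion-independent role in adherence to move the counts, and nothing here suggests one.

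You can read a roughly twofold drop as the contribution of type VII secretion to HT29 adherence.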